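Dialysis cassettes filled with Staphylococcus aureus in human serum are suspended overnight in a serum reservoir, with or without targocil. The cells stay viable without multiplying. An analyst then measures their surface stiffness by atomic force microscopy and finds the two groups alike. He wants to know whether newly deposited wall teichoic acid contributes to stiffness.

Stiffness responds to the wall actually built, which comprises starting polymer plus whatever escapes inhibition. Subtracting the starting amount gives the escaped fraction: (treated − broth-grown)/(serum-only − broth-grown).

Broth potency cannot supply that number. In serum, targocil can leave D-alanylated teichoic acid elevated even at 128 µg/ml, so both groups may have gained polymer. Compare this export inhibitor with the first-step inhibitors tarocin A1 and tunicamycin, separately. These can prevent the rise, but need validating in cassettes. Measure extracted polymer and D-alanine from equal cell numbers, and interpret stiffness only where both fractions approach zero.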